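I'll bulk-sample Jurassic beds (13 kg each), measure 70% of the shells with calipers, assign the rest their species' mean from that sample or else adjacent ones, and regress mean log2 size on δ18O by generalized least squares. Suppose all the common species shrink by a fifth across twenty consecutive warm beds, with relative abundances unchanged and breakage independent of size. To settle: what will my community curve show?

A fifth off a linear dimension is log2(0.8), or about −0.32, whatever the starting size. Because relative abundances stay fixed, the community mean moves by that amount multiplied by the fraction of individuals belonging to the shrinking species. The question is whether filling in the unmeasured 30% weakens that signal.

It would if you assigned each species one mean for the whole section, since those shells could never shrink and you would recover only about 70% of the change. But you use the mean from the same sample, and with breakage independent of size, the measured shells fairly represent the broken ones. The assigned values therefore shrink too. Averaging logged measurements when you fill the gaps also avoids the small upward bias from logging an arithmetic mean.

Borrowing from adjacent samples could blur the change, but only where a species has no measurable shell in a bed, which should seldom happen for common species. Within a run of twenty warm beds, the neighbours are also warm except at the two ends. Even if a tenth of the shells in a boundary bed took their values from the wrong side, that bed would shift by only about 0.03 log2 units.

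Your curve should therefore show a sustained drop of close to 0.32 log2 units across the twenty beds, recovering afterwards if the species regain their sizes. If the common species make up 90% of individuals and the rest do not change, the drop will be about 0.29, or 18% in geometric mean size. Provided the warm beds have lower δ18O, the regression slope will be positive, at roughly 0.3 log2 units per ‰ for a 1‰ excursion. Your method will recover the shrinkage essentially in full.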